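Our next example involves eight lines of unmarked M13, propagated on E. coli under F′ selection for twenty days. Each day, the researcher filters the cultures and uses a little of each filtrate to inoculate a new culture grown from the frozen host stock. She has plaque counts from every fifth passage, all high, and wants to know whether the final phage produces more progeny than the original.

A chronic phage is not inherited perfectly. As an infection ages, genome copies dwindle, and some daughter cells are born free of it. That is probably why, when you repeatedly dilute an infected culture, most lines can lose M13, even with F′ selected and a growth advantage from infection. In that design you would add about 1% uninfected ancestor each time, and you would test filtrates, since the bacteria can remain fast growers without their phage.

But look at what she transfers. It is filtrate, and it goes onto new hosts every day. No cell lineage crosses from one passage to the next, so persistence does not depend on inheritance. Her plaque counts also show directly that the phage is there. She has nothing to correct.

So she makes the ordinary comparison. She infects replicate cultures of the ancestral host with equal numbers of original or evolved phage, at the same cell density. After a fixed time she filters, counts plaques and compares yields, treating each evolved line as one independent replicate.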